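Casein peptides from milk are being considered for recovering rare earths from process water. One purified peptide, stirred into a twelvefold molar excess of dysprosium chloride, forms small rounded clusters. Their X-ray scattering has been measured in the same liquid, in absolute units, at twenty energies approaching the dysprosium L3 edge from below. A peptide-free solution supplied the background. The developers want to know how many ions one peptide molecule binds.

An ion resonates whether or not a peptide holds it. A cluster's scattering amplitude therefore scales as Δρ + n_Dy(f′ + if″), with electron contrast Δρ and total metal density n_Dy. Multiplying by the complex conjugate yields

I = I_S + 2f′I_C + (f′² + f″²)I_R,

with I_S = Δρ²P, I_C = Δρn_DyP and I_R = n_Dy²P. For lognormal spheres, P = rₑ²N⟨V²F²⟩.

Background subtraction removes the surrounding solution but leaves any salt concentrated within clusters. Treating those as pure complex can thus exaggerate binding by an order of magnitude.

Instead, divide their volume among peptide·Dyₓ (φ₁), DyCl₃ (φ₂) and water. A solute of density dᵢ, formula mass Mᵢ and electron count Zᵢ has number density nᵢ = φᵢdᵢN_A/Mᵢ. It follows that

n_Dy = xn₁ + n₂ and Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water.

Extract the three intensities, fit them simultaneously, and take binding from x only.

These equations admit several compositions, so scan x while refitting, and show how your density and fraction limits affect it. Support for this model is narrow and may not extend to casein. Test it against washed clusters, using ICP-OES for dysprosium and ultraviolet absorbance for peptide.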